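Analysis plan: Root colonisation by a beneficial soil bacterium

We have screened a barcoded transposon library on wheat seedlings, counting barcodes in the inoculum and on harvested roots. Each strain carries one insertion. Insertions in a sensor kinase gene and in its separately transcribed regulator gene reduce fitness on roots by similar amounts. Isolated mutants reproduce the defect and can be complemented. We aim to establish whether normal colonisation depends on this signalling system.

With one insertion per strain, the library contains no cell lacking both proteins. Low fitness could therefore reflect harmful activity of whichever partner remains. Independent insertions would all share that problem, and complementation would cure it by restoring the partnership. How often this happens is unknown, so we will test it directly.

We will construct unmarked, in-frame deletions of each gene and of both, then complement each strain at near-native expression. Uncomplemented strains will carry empty vector. All strains, including the wild type, will compete against one tagged reference in the same experiment.

The primary comparison will be the log competitive index of the double deletion against that of the wild type. We will also compare the double with each single and define the smallest meaningful fitness loss beforehand.

A defect in the double, rescued by both genes, will establish a requirement. A confidence interval excluding meaningful loss will establish dispensability in this assay, whatever the screen showed. An interval spanning both zero and meaningful loss will be reported as inconclusive.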